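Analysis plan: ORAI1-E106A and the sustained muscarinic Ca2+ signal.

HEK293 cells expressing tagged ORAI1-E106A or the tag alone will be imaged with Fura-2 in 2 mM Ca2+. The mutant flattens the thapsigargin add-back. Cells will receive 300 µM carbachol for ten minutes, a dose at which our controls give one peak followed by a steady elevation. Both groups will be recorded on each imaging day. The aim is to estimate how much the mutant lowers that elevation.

A flat add-back can overstate inhibition when the endpoint is oscillation at low agonist doses, because undetectable influx appears sufficient to refill stores between spikes. The endpoint here is a plateau under strong stimulation. Holding Ca2+ high against continuous extrusion takes substantial influx, so the plateau should broadly follow the add-back. A standard comparison of amplitudes is appropriate.

1. Select cells by tag fluorescence before viewing their responses, using the same expression window on every day. Exclude cells that detach or have unstable baselines.
2. Subtract background at each wavelength and calculate the 340/380 ratio.
3. Define baseline as the mean ratio during the minute before carbachol. Define the initial peak as the largest rise above baseline in the first minute after addition.
4. Calculate sustained amplitude as the mean ratio from five to ten minutes after addition, minus baseline. Include every selected cell, so that cells which lose their plateau still contribute.
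5. Score a cell as having a plateau if it stays at or above 25% of its initial peak for five minutes. Report that fraction for each coverslip.
6. Average amplitudes within each coverslip, then within each group for each independent transfection. Treat transfections as the replicates.
7. Estimate the paired difference between groups with a 95% confidence interval. Also report percent inhibition as 100 × (1 − mutant amplitude / control amplitude).
8. Compare initial peaks in the same way, to check whether weaker receptor responses or smaller stores could contribute to the difference.
9. Show representative traces and all replicate means beside the add-back results.

A much lower plateau with a preserved initial peak will be interpreted as dependence of the sustained signal on ORAI-mediated entry. The conclusion will be stated for this carbachol dose and recording period.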